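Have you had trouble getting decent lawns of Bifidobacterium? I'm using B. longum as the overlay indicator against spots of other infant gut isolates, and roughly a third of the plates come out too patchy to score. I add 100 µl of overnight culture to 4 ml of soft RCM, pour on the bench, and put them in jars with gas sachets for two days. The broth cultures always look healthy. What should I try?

Patchy B. longum lawns are a common problem, and my first suspect is oxygen exposure. Cells that thrive in broth are much more vulnerable in a thin overlay, and sachets can take an hour or more to make a jar anaerobic. I'd work through these in order.

- Cut the time in air. Use freshly boiled or autoclaved soft RCM, adding fresh filter-sterilised cysteine hydrochloride to 0.05% once it has cooled. Keep the spotted plates anaerobic until needed, pour one jar's worth at a time, and seal within ten to fifteen minutes.
- Check the jars. One leaking lid could explain a third of your plates failing. Inspect the seals, match the sachets to the jar volume, and include an anaerobic indicator every time.
- Use more and younger cells. Overnight bifidobacteria can look dense while losing viability in their own acid. Try 200 to 400 µl of late exponential culture, aiming for roughly one to ten million CFU per ml of overlay.
- Control the pour. Hold fully melted 0.7% agar at 45 °C, add the cells at the last moment, mix gently, and pour onto room temperature plates with no surface moisture. Hot agar kills cells, while cold plates make it set in lumps.

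To tell these apart, pour plates without spots using your usual and the heavier, younger inoculum. Seal half immediately and the rest after thirty minutes, noting the jar and pouring order. Poor delayed plates point to bench exposure, failures in one jar regardless of timing point to its seal or sachet, and rescue by the new inoculum suggests too few viable cells.

If all of those grow well, your spotted isolates may be acidifying or exhausting the medium, so space them further apart and use a buffered base with less glucose.

Should the lawns remain unreliable, pour in an anaerobic chamber with plates reduced overnight. Either way, keep an indicator-only plate in every jar so a failed lawn isn't scored as inhibition.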